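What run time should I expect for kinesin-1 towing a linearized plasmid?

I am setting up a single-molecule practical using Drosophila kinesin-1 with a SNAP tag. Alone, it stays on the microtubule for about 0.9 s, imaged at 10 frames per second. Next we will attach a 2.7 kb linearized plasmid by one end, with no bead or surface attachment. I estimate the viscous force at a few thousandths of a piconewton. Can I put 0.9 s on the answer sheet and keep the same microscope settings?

I would write "probably about 1.2-1.4 s, to be measured." Your force estimate is reasonable, but it only tells you that the DNA will not hinder walking.

What you time is the interval until the motor leaves the microtubule for good. A plasmid of that size makes the complex diffuse around ten times more slowly, so a motor that lets go has more opportunity to grab on again. The excursion lasts roughly x²/(2D), with D the diffusion coefficient, and that is submillisecond when x is tens of nanometers. In 100 ms frames, the track looks unbroken.

Here is how I would run the practical.

1. Set the laser power and recording time so that you could follow the longest runs even if the average reached 1.8 s. Pick long microtubules too.

2. Put a spectrally distinct dye on the plasmid, and have students keep two-color tracks apart from motor-only tracks. This matters most. If only a fifth of runs involve DNA, a 50% increase becomes 10% in the pooled mean.

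3. Apply the same shortest accepted duration to each set. For exponential data, estimate τ as the mean observed duration minus that cutoff. Bootstrap the ratio of the two estimates.

4. Interpret it with τ_cargo = τ_bare/(1 − p). Here p is how often the plasmid turns a departure into an unnoticed reattachment, provided that gaps are brief and the underlying off-rate is unchanged. One in three is enough to add 50%. The histogram will still look like a single exponential.

5. Compare speeds, which should agree, and image plasmid without motor, which should not stick.

6. Try a shorter fragment or saltier buffer. Both the size of the effect and its explanation are tentative, and a falling ratio would support rebinding.

If you later anchor the plasmid and the motor stretches it, drop the multiplier. Detachments then show as backward jumps, unless they are too small to resolve.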